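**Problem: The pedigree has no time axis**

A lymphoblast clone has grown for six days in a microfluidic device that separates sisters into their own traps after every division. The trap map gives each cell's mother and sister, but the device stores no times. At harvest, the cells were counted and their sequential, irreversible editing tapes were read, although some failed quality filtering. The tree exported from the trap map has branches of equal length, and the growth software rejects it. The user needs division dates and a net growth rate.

**Cause:** The export records relationships only. Durations must be estimated from the edits.

**Assessment:** Ordinary dating on a fixed topology is appropriate. That practice is hazardous when the topology comes from clustering the recordings, where it can exaggerate growth by a factor of two or more. The likely, though unproven, reason is that misassigned cells leave ancestors with hardly any edits, so divisions pile up early. Here, parentage was recorded physically, and no clustering was involved. There is no need to search other topologies.

**Remedy:**

1. Match each recording to its trap, and prune tips without usable data.
2. Assign starting node ages that put every tip at harvest and the root less than six days earlier.
3. Load the tree into BEAST 2 with SciPhy. Turn off topology changes while leaving node ages free.
4. Give each tape its own editing rate, and allow insertions to differ in probability.
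5. Apply a birth-death-sampling model whose origin is fixed at six days.
6. Estimate the sampling fraction, since filtering may have removed cells unevenly. For comparison, repeat with it set to retained cells divided by the harvest count.
7. Confirm that replicate chains agree, then summarize the node dates. Report net growth as r = birth rate − death rate, with its 95% interval. This difference is identifiable even when birth, death and sampling cannot be separated.

**Verification:** The implied population, exp(6r), should be of similar size to the harvest count, and ln(2)/r should be a believable doubling time for the line. If either is far off, look for mislabeled traps, tapes that filled early, or an editing rate that changed during culture. Broad intervals on branches with few edits are normal and do not call the pedigree into question.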